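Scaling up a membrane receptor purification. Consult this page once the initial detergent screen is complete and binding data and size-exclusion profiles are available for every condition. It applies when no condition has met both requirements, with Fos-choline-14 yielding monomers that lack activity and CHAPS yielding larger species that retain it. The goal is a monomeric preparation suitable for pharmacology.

A rushed blend containing mostly CHAPS can pass the binding assay while remaining oligomeric.

1. Begin extraction at 0.1% CHAPS and 0.25% Fos-choline-14 (w/v). CHAPS preserves activity without reaching its own micelle threshold, near 0.5%.
2. Hold both at 0.1% through every column. Fos-choline-14 forms the micelles and should never become the minority detergent by weight.
3. Verify size and binding in the same fraction, because the evidence extends only to MT1.
4. When optimizing, change only CHAPS and use the minimum that works, since excess promotes aggregation.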